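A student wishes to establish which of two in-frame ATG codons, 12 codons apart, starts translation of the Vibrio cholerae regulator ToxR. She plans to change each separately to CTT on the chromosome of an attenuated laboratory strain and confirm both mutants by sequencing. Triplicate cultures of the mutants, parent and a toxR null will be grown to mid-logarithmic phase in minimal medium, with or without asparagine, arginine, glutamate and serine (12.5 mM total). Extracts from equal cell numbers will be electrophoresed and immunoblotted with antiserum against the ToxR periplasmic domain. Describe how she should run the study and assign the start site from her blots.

The antiserum sees the periplasmic domain, far from either start, so I expect it to detect both possible products equally. The null identifies unrelated bands and shows what no translation looks like.

Could CTT itself initiate and leave a misleading band? It differs from ATG at two positions and is an extremely poor start codon. A cryptic start would need to be in frame and have a usable ribosome-binding site. Either would have to approach parental output to confuse the assignment, whereas I would expect a trace at most.

Could a band vanish for another reason? If the first ATG is the start, changing the second substitutes leucine for an internal methionine. That conservative change is unlikely to eliminate the protein. Either mutation might also modestly alter initiation at the other site, so I would not read small intensity changes as shares of normal usage.

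I would run the study as planned, with parent, null and both mutants side by side for each medium, using unsaturated exposures and a total-protein stain. The gel should run far enough to resolve roughly 1.3 kDa in a protein of about 32 kDa. The start is the ATG whose mutation abolishes or nearly abolishes ToxR while the other mutant retains a band of parental size and similar intensity. If both mutants retain substantial protein, both codons can initiate, and she should compare their bands with the parent's to see which form or forms it normally makes. Comparing the two media then shows whether the amino acids change the start used or only the amount.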